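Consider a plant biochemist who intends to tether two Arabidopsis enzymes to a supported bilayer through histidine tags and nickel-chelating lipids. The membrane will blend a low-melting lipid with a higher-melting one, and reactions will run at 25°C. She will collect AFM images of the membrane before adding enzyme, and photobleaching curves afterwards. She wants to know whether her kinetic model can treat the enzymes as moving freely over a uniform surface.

A membrane should be characterized in the state in which it is used. The cautionary example is 70:30 DMPC/DPPC at 37°C. It appears uniform when bare but, on limited imaging of wafers, develops nanoscale features of unknown identity when neutravidin is coupled. On glass, the neutravidin recovers fully after bleaching, although it diffuses more slowly than on wholly fluid lipid. Neither a smooth starting membrane nor complete recovery therefore proves a single phase.

Whether other lipids and histidine-tagged proteins behave similarly isn't established, so the biochemist must test her own. She should prepare her blend, neighbouring ratios and a reference that is fully fluid at 25°C, with the same support and anchor fraction and comparable enzyme fluorescence. Replicate bleaching at 25°C then gives diffusion coefficients and mobile fractions to plot against composition. Because her model assumes uniformity, she also needs AFM before and after tethering.

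If either mobility measure falls short beyond replicate scatter, she should report it or choose a ratio well within the range matching the reference. She should assume uniformity only if the enzyme-coated images show it.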